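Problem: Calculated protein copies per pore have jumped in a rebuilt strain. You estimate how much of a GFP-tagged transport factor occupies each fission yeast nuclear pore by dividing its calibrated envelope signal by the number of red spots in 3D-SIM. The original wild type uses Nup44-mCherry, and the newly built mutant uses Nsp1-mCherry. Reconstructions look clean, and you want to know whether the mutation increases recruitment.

Most users first adjust exposure until the red signals match. That does not make the denominators comparable. Different nucleoporins give reproducibly different counts even at equal brightness and within one subcomplex, and a lower count inflates copies per pore. It does not, by itself, indicate missing pores or a damaged tag.

To fix the comparison:

1. Give both genotypes the same nucleoporin and fluorophore. If you keep Nsp1-mCherry, measure its wild-type baseline over independent replicates with the original strain alongside.
2. Image stage-matched mutant and control in every experiment, using fixed detection settings.
3. Calculate envelope signal per spot, divide by that experiment's control mean, and report the ratios across replicates.
4. If spot density falls, check background-subtracted red nuclear fluorescence per area in unreconstructed images. An unchanged signal may mean clustered pores.

For absolute copy numbers, first divide counts by the fraction recovered from simulated nuclei with your blur and noise. Name the marker, because its offset survives this correction. Data on such offsets are sparse, so rely on step 1 for their size.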